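Partly dismantling a system can leave behind something more harmful than its complete absence. In some virus-infected mice, removing either CD4 or CD8 T cells, two classes of immune cell, reduces survival, while removing both leaves survival close to normal. The reason is unknown. Even the doubly depleted mice, however, can regain weight and clear virus slowly. Damage need not track the amount removed, and one reassuring endpoint can conceal a deficit.

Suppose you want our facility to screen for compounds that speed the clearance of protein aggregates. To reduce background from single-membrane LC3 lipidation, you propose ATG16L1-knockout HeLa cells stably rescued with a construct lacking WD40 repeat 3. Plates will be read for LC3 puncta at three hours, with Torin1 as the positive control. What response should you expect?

This design takes one member out of an interdependent set, and the members that stay can disrupt otherwise sound machinery. The remaining repeats correspond to the undepleted T cells, although only in pattern. Expect little response even to Torin1, so useful compounds could be scored as inactive.

Losing one repeat can leave canonical lipidation near knockout levels. FIP200 binding can also vanish although its site remains, possibly because the broken propeller misfolds or obstructs it. Losing the whole domain is less severe, but can postpone induction by hours and reduce basal turnover, much as recovery lags in the mice.

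We recommend the K490A substitution for this screen. Results vary between laboratories, so pilot it against your mutant, whole-domain deletion, knockout and full-length rescue at matched expression. Measure LC3-II with and without bafilomycin at 0, 1, 3, 6, 12 and 24 hours of Torin1, and compare long-lived protein degradation directly between untreated lines.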